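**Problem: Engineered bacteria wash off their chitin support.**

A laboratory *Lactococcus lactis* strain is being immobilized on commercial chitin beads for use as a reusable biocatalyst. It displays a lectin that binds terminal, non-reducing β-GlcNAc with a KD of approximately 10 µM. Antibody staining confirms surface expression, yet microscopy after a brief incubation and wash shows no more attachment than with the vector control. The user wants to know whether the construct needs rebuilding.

Declaring the construct defective could discard a functional strain. This lectin binds only chain tips, and untreated chitin may present so few that a bacterium cannot form the several simultaneous bonds needed to survive washing.

**Remedy:** Generate more tips by limited chitinase digestion.

1. Rinse the beads and save an untreated portion.
2. Expose the rest to mixed endo- and exochitinases. Provisional, unvalidated conditions are 0.1–1 mg/mL, pH 6 and 25 °C for 15, 60 or 240 minutes.
3. Wash extensively so that soluble digestion products cannot occupy the lectin.
4. Assay stained displaying and control bacteria on both supports, adding 10 mM CaCl₂ if the lectin requires calcium.
5. Compare attached/(attached + free) over about ten similar fields. Select the least treatment that gives a clear strain difference with unbroken beads.

**Interpretation:** Attachment that requires both display and digestion points to the support as the problem. Confirm that free GlcNAc inhibits it. This remedy rests on one lectin in yeast and short incubations, so let these controls establish whether it transfers, and test prolonged retention separately.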